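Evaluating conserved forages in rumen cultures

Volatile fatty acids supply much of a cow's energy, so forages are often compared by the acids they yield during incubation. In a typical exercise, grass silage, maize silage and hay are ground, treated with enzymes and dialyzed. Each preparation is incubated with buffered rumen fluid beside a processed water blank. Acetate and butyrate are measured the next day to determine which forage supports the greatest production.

Silage is already fermented and contains acids before it meets rumen fluid. Dialysis may leave some behind, and a water blank cannot reveal them. A high final concentration may therefore be inherited, or may even conceal a decline.

Sample every flask directly after inoculation, including those with hay, and promptly centrifuge the samples and freeze the supernatants. For each acid, net forage effect equals (final − initial) in the forage flask minus (final − initial) in the blank. Retention after dialysis is poorly characterized, so establish it for each forage by assaying the uninoculated preparation.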